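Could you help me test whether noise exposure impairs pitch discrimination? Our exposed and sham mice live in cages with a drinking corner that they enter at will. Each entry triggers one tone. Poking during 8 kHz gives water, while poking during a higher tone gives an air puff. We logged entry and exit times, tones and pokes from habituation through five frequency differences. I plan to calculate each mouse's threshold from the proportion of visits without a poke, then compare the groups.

Remove the very brief visits before estimating thresholds, and run the group comparison both with and without them. A mouse dashing through the corner probably never meant to drink. Scoring that as withholding inflates false alarms, lowers d′ and raises its threshold, so a more restless group could look hearing-impaired.

Plot habituation visit durations, separating visits with and without pokes. If there is a distinct early peak with almost no pokes, fix a cutoff just beyond it before calculating any scores, checking that it suits both groups. Otherwise, keep everything. Drop visits below the cutoff whatever their tone or response.

For each mouse and difference, calculate (pokeless visits + 0.5)/(visits + 1) for punished visits (H) and same-day safe visits (F). The threshold is where d′ = z(H) − z(F) crosses 1, with z the inverse normal cumulative distribution.

Tabulate exclusions by group and tone, since extra quick exits on punished visits suggest real avoidance. Try neighbouring cutoffs too. A group difference that vanishes after filtering may reflect visiting habits.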